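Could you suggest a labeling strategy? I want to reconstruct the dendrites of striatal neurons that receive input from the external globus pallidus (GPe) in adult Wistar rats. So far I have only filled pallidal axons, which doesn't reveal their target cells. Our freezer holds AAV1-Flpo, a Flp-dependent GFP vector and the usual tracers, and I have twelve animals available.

Inject AAV1-Flpo into GPe at 7 × 10^12 vg/mL, then the reporter into striatum a week later. Wait over two weeks. Although AAV1 also travels backward and the striatopallidal projection is massive, this appears to label mainly GPe recipients.

Other labs report mixed results, so verify direction. In separate rats, label GPe axons or inject FluoroGold into GPe. Outline striosomes with mu-opioid receptor staining and calculate matrix/(matrix + striosome) from equal-area counts. Boutons favor matrix roughly fivefold, whereas FluoroGold cells split evenly. GFP cells strongly favoring matrix support anterograde transsynaptic labeling.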